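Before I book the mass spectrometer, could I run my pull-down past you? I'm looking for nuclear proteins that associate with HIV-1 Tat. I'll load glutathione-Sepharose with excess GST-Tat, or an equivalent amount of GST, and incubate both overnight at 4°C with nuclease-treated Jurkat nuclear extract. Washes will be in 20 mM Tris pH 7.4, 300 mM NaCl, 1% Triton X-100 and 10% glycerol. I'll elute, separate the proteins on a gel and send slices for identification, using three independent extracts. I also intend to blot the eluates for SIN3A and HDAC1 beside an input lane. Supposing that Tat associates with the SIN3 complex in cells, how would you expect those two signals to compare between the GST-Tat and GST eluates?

A pull-down retains whatever holds on to the bait through the washes, including partners of partners, so SIN3A and HDAC1 should travel together. Tat is very basic, which makes me wonder about simple charge sticking on crowded beads. But your nuclease reduces nucleic acid bridging, and 300 mM NaCl with 1% Triton is a reasonably stringent wash that the core SIN3 complex should tolerate. Any residual sticking to Tat would add to that lane, so it wouldn't erase or reverse the difference you're asking about.

If Tat associates with the complex, then, I'd expect clear SIN3A and HDAC1 bands in the GST-Tat eluate, matching the input positions, and little or none with GST alone.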